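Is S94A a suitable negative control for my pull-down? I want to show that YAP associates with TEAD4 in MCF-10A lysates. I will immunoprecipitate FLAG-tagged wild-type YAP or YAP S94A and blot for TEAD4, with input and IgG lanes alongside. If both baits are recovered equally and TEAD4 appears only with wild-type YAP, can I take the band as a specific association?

Yes, that is the right control. The mutant misleads when people infer that a downstream response it lacks must require TEAD. In MCF-10A cells it also weakens association with serum response factor (SRF), and the IL6 induction it loses survives TEAD depletion.

You are measuring TEAD binding itself, which is exactly what S94A lacks. Reduced SRF association does not alter that reading, and no knockdown is called for. Show the inputs and recovered baits next to the TEAD4 blot, and report a specific YAP–TEAD4 association.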